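What do you actually measure when you add an inhibitor? Put BES into oxygenated lake water to stop methane-producing microbes, and it can also boost methane from another source, perhaps photosynthetic bacteria. Subtract treated from untreated, and you underestimate your microbes.

Now put LC-1 on human kidney membranes to stop one phosphate transporter. It stops two of that transporter's cousins too, so this time you overestimate. Either way, you have measured two changes and given them one name.

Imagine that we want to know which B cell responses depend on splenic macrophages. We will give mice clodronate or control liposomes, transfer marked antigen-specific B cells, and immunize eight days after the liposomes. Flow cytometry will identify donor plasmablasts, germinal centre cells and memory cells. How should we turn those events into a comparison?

Again we have one intervention and an outcome with several inputs, so whatever else moves will be blamed on our target. Here that can be the entire B cell compartment, which may still be severely depleted twelve days after clodronate, for unexplained reasons. Count responders per spleen and, as in the kidney, you overestimate: every response seems to need macrophages.

Some labs see this and some don't, so count total B cells with beads, and show that graph first. Use unimmunized recipients to check that donor cells shrink in step with any loss. If they do, divide each donor subset by the total B cells in its own spleen, and compare those frequencies.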